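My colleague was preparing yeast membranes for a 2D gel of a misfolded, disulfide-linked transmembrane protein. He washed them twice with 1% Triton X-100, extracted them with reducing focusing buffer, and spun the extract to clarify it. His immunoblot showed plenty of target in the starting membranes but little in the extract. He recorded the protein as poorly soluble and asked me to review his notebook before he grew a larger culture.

A Triton wash is routine for inclusion bodies, but it can enlarge membrane-embedded aggregates until focusing buffer no longer dissolves them. His cleanup may have created the insolubility he recorded. He should start with fresh membranes, omit detergent from any wash, and mix them directly with 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. Evidence across proteins is thin, so he should clarify washed and unwashed aliquots and blot equal proportions of each supernatant and its pellet, boiled in reducing SDS.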